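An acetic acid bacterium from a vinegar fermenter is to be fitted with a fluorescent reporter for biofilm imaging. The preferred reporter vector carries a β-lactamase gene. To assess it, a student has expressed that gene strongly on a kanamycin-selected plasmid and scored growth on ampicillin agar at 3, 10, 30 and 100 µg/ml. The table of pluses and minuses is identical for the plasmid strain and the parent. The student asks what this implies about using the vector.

Test carbenicillin as well as ampicillin, in broth as well as on agar, at closely spaced doses before giving up the vector. The reasons follow from how a plus or minus is produced.

Cells grow when their exposure to active drug is tolerable. Exposure and tolerance depend on drug stability, uptake, target binding, growth conditions and any destruction by the enzyme. Changing the drug d or medium m can change these, and need not affect both strains equally.

Let L(d,m) be the lowest concentration that fully inhibits the parent, and H(d,m) the highest that supports the marked strain. A concentration c selects when

L(d,m) ≤ c ≤ H(d,m).

The most important consequence is that an empty interval for ampicillin agar does not imply an empty interval for any other pairing. The student has sampled one pairing out of four.

An interval can also exist unseen. A series with step ratio r that spans the interval is sure to hit it only if r ≤ H/L. If H/L is below two, neither doubling nor tripling is safe. These two consequences give the procedure.

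1. Keep the strong promoter and maintain the stock with kanamycin, so that weak expression or plasmid loss is unlikely to explain a failure.
2. Titrate each β-lactam at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with one strain on each half-plate. Extend upward if the parent survives.
3. Estimate L and H. If both strains first fail at one step, divide the preceding interval.
4. Repeat in broth.
5. Since crowding can inflate H, plate fresh transformants within the interval beside a no-DNA control, and verify their plasmids.
6. Report each pairing separately, and try a different resistance gene if none selects.

This argument cannot predict which drug will succeed. Only measurement in the vinegar strain can show that.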